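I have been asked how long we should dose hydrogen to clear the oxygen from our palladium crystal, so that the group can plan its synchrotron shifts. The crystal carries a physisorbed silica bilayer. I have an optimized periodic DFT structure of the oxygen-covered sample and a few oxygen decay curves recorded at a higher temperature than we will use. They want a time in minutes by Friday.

Most people would freeze the silica, compute the water-forming barriers and turn the largest into a time. But a frozen sheet cannot lift over adsorbates, and I don't know where this one sits during reaction. Its lateral position can move a barrier by roughly 0.7 eV, enough to wreck the schedule if that step controls the rate.

So I need two sets of paths from my starting structure. In one, the film relaxes completely. In the other, every film atom keeps its starting x and y while z relaxes. Adsorbates and upper palladium layers move in both. Each set must include hydrogen entering and water leaving through both silica layers, since getting in may be the slow part.

I will solve a separate kinetic model for each set and read off two clearing times. If they agree, sliding doesn't affect our booking. Otherwise I will quote the range and plan for the longer dose. Absolute computed rates can be off by orders of magnitude, so I will check both models against our decay curves before sending anything.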